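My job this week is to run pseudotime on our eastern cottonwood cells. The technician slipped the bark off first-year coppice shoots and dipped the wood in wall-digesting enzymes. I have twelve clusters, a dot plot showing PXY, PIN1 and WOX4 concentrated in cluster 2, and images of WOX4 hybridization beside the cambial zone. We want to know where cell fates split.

Ordinarily I would start from cluster 2, but that could turn the ray lineage upside down. Few initials survive on peeled wood, while ray parenchyma carries these transcripts and passes through the stained zone.

I will first get RNA-seq profiles of laser-dissected rays, fibers and vessels, accepting cluster identities where global correlation and shared enriched genes coincide. Direction comes afterward, running toward those three endpoints. Since other groups' experience is mixed, I will also see for myself whether WOX4 signal tracks rays in tangential sections.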